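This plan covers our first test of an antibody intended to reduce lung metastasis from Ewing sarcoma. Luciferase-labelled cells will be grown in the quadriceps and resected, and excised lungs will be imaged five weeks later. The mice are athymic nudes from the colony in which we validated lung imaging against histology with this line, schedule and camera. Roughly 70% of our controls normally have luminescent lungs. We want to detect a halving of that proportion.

A historical luminescent fraction can mislead when the host strain changes, because smaller metastases may escape detection while remaining just as common. Evidence for that effect is limited and mixed across laboratories, so it should be checked against histology in any new host. Here the host is unchanged, and imaging has been validated in it under the same conditions. We will therefore use ex vivo luminescence as the primary endpoint and plan from our existing control rate.

1. The sample size uses a = 0.70 for controls, b = 0.35 for treated mice and their mean, m = 0.525. For 80% power at two-sided 5% significance, n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)², giving 31 evaluable mice per arm. We will enroll 35 per arm to allow for about 10% loss.

2. Primaries will be resected at 0.8–1 cm³. Mice will then be randomized to the antibody or an isotype control, in blocks by surgery date.

3. Lungs will be collected at five weeks and imaged with the established luciferin dose, timing and exposure. Keeping these fixed ensures that the existing validation applies.

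4. An operator blinded to treatment will classify each mouse using the positivity threshold already set in our protocol.

5. The primary analysis will compare the two proportions with a two-sided chi-squared test. We will report each proportion and their difference, with 95% confidence intervals, as the incidence of metastasis detectable by imaging.

6. Total lung photon flux will be a secondary measure of burden, compared by a rank-sum test.

7. Animals reaching a humane endpoint early will have their lungs imaged at that time. They will be reported by arm, and the analysis will be run with and without them.

No additional strain pilot or change of primary endpoint is needed.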